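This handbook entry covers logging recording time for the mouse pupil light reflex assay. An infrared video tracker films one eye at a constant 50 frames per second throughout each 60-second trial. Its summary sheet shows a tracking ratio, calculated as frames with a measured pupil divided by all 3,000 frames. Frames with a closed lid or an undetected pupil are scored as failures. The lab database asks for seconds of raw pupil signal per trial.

1. Use the ratio as supplied. Such figures mislead when blink-labeled time goes unpenalized, as in SMI's BeGaze, where lengthy signal loss can pass as blinking. Our rig scores closures and detection failures as missing, so its ratio already equals coverage.

2. Multiply the ratio, expressed as a fraction, by 60 seconds, because its denominator spans the whole trial. A ratio of 0.95 would give 57 seconds.

3. Enter the result as raw measured time, since subsequent cleaning may shorten it. No separate blink correction is needed.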